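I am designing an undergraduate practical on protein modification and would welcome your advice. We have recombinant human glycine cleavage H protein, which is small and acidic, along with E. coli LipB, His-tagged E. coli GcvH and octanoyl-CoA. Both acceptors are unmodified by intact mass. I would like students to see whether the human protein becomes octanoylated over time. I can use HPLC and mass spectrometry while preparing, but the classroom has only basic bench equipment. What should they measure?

Aim to have them measure a band shift, with the bacterial acceptor as the dependable example. On standard 12% SDS-PAGE, E. coli GcvH runs visibly lower after octanoylation. Arithmetic would tell you to skip that gel, since the gain is just 126 Da, but weak SDS binding makes small acidic proteins migrate out of step with their masses. The cause of the shift has not been proved, and you will need to establish whether the human protein shares it.

First, make standards. Incubate each acceptor at 25 µM with 5 µM LipB and 75 µM octanoyl-CoA for two hours at 30 °C, using 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl. Check the intact masses, so that you can tell a failed reaction from a product that does not shift.

Next, choose the gel. Load apo protein, product and a mixture on both SDS and native gels, varying the amount and run length to get two clear bands. At 12%, expect SDS to serve better for the bacterial pair. For the human pair, let the standards decide both the gel and which band is product. If neither gel works, teach with GcvH alone.

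In class, have students take several samples in the first half hour and one at two hours. For SDS gels, they should pipette each directly into SDS loading buffer, to 1×, and store it at −20 °C until the next session. Every gel needs apo and no-enzyme lanes, because the ladder can mislead. Students then divide the product signal by the total of both acceptor bands, omitting LipB.

Before they treat those fractions as quantitative, calibrate with known mixtures. Also quench a few duplicate samples in 0.1% trifluoroacetic acid and check them by C18 HPLC, using an acetonitrile gradient and peak areas at 220 nm. Bacterial apo-GcvH elutes before its product, while your standards will identify the human peaks.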